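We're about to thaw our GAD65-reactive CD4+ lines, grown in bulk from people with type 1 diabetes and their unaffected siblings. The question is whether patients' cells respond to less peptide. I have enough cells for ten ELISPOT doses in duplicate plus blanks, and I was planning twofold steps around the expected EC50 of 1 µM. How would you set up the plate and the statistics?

Spread those ten doses from 10 µM to 10 pM, with few on the plateau. Your narrow series would characterize the commonest clones and miss any rare, sensitive ones that keep responding far below the EC50.

Make your main outcome the last dilution whose raw count stays at or above double the blank, and compare groups with a rank-sum test. Strong lines and quiet blanks both flatter this outcome, so check the blanks and see whether tails persist as fractions of each maximum. Evidence across antigens is scant, so confirm with repeat plates.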